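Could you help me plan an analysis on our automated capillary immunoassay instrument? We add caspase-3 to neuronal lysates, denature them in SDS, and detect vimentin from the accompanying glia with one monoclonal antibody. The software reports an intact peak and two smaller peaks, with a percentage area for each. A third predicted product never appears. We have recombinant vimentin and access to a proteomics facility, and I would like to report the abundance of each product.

Your peak areas depend on antibody detection, and different fragments can give different signals per molecule despite retaining the entire epitope. The evidence is qualitative and comes from membrane blots of one protein, so measure the effect on your instrument. The comparison in step 2 matters most.

1. Digest recombinant vimentin with tenfold steps of caspase-3, and keep digests in which each intermediate accumulates.

2. Divide each digest between a Coomassie gel and the capillary assay, ideally probing both ends and the middle. An epitope-containing fragment that stains well but gives a tiny peak is being undercounted.

3. Identify the gel bands by mass spectrometry, comparing coverage with intact vimentin. Match them to peaks using their dose patterns and antibody reactivity, because apparent sizes can mislead. To confirm a cleavage site, delete about six surrounding residues.

4. Using dilutions in both linear ranges, calculate n = C/M, where C is stain intensity and M is sequence-calculated mass. Each response factor is r = W/n, where W is peak area adjusted to the equivalent load. These factors are approximate because dye binding depends on composition.

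5. Spike the digest into already denatured lysate. Check that the factors hold, then dilute the spike to find each product's detection limit. Your missing peak is inconclusive unless a meaningful amount of that very product shows up here.

6. Convert each sample area I to 100 × (I/r)/Σ(I/r), and verify that this recovers the stain-based composition of a fresh digest. The percentages cover only the forms tracked. If the factors agree within error, keep the software's values. For barely visible products, change antibody or use targeted mass spectrometry of gel slices.

Titrate the enzyme separately in lysate, which may need considerably more. These digests alone will not establish that the same cuts occur in living cells.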